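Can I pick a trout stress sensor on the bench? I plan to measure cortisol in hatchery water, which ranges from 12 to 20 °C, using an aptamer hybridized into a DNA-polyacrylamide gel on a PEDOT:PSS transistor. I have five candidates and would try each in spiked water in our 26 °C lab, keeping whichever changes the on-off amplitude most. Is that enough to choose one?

**Best answer:** No. In phosphate-buffered saline, a cortisol aptamer's signal on these devices can reverse between about 20 and 35 °C, and one sequence goes silent in between while still binding in solution. Hatchery water is untested, so check for yourself. Record each candidate's signed response to a near-saturating dose at about 21, 25 and 35 °C and across your tank temperatures, beside vehicle-only and nonspecific DNA controls. Before calling a silent candidate a nonbinder, run isothermal titration calorimetry at that temperature. Choose one that responds in a single direction throughout 12 to 20 °C.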